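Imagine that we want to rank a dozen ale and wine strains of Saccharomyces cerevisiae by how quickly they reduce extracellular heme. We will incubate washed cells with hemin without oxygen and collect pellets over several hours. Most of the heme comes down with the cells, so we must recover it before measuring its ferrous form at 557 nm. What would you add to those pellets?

Most of you would reach for 40% pyridine in sodium hydroxide, the standard heme reagent. But when that goes directly onto yeast cells, the ferrous signal can keep growing after extraction, and you would credit the strain with reduction it never performed. We don't know whether Saccharomyces shows this, so look before you rank.

Extract matched pellets with 10%, 20% and 40% pyridine and scan each several times, along with cell-free hemin at the same final concentrations. If the extracts alone rise, take the weakest reagent that gives steady readings and adequate recovery. If nothing rises, take 10%.

Here is the routine to start from. Stay in the anaerobic chamber, since a minute of air lowers the signal, and leave out ferricyanide. Give the pellet one to two minutes in deoxygenated 10% pyridine in 0.2 M NaOH. Spin, take the supernatant, and only then raise it to 20% pyridine. Read it sealed, add dithionite, and read again. Divide the first corrected absorbance by the second and multiply by 100. Plot that percentage against incubation time, and rank your strains by their slopes.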